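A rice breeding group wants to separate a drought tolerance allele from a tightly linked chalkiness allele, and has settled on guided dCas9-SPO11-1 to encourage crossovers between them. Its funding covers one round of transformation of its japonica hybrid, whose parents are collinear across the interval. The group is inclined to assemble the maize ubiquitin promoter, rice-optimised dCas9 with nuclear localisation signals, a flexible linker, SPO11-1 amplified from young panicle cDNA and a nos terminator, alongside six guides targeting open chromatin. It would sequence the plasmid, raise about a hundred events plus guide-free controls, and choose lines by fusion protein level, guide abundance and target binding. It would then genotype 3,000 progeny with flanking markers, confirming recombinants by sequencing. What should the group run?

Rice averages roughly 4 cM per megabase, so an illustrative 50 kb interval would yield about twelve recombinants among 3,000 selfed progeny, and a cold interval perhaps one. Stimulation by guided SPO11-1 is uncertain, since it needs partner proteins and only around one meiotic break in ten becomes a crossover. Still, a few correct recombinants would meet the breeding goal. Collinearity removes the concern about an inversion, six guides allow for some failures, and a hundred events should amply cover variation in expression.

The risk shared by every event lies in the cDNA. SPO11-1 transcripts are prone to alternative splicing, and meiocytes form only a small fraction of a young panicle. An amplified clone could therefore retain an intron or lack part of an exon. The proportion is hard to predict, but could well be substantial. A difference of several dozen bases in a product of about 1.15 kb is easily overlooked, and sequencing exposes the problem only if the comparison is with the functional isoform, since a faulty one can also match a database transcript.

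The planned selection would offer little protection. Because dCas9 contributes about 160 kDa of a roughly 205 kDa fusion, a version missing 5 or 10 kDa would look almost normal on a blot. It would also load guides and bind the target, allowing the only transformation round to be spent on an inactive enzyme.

Choosing a perfect clone would remove that fault, but what else is lost when an alternatively spliced gene is reduced to one message? Other isoforms disappear, along with any help that introns give to expression. Whether this matters cannot be worked out from the sequence. It has been found only by experiment that rice cDNA fusions can fail to supply SPO11-1 function while genomic fusions succeed. The cause is unsettled, the evidence is slim and laboratories have had mixed outcomes, so activity needs testing locally.

The group should therefore amplify SPO11-1 from genomic DNA, keeping its introns, and leave the other components unchanged. Alongside the hybrid, it should transform some callus segregating for a spo11-1 null allele, then see whether homozygous mutants regain fertility relative to dCas9-only controls. Fertile hybrids would prove nothing, since they have the native enzyme. Line selection and progeny genotyping can follow as intended, accepting that even an active fusion may leave recombination in this interval unchanged.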